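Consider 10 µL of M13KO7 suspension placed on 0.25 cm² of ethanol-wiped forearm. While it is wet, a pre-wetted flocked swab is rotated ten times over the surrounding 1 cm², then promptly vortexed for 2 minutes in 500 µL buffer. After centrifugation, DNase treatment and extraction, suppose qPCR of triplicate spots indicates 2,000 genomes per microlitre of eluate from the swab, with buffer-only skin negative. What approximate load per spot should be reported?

A flocked swab takes up liquid by capillary action between short fibres and releases much of it on vortexing. M13KO7 particles in a droplet that is still wet remain largely in suspension, so they travel with that liquid. Centrifugation removes skin debris, DNase removes unprotected DNA, and extraction releases the packaged genomes for qPCR. Each ordinary particle carries one genome, so the result estimates the number of particles with intact coats, whether or not they are infectious.

Could enough phage stay on the skin to make the count a gross underestimate? For a tenfold error from this source, 90% would have to remain behind. That would be plausible if the deposit had dried into skin creases or spread beyond the sampled area. Here it is wet, the 10 µL volume is well within the swab's capacity, and ten rotations cover four times the area of the spot. Collection and release will be imperfect, but a loss of roughly twofold or less is a reasonable expectation and would leave the order of magnitude unchanged. The negative buffer-only skin also shows that background is not supplying the signal.

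Taking the stated concentration as referring to the original 500 µL swab eluate, the calculation is:

2,000 genomes/µL × 500 µL = 1,000,000 genomes.

The swab collected from the whole spot, so no further multiplication for area is needed. As a check on scale, this corresponds to about 10⁸ genomes per millilitre in the applied droplet, an ordinary concentration for a diluted phage stock.

Report **approximately 1 × 10⁶ DNase-protected M13KO7 genomes per spot**, as recovered by swabbing.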